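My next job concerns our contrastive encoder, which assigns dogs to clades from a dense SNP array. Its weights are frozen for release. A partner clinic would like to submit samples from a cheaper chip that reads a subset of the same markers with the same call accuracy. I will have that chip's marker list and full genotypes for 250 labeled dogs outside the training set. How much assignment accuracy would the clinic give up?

If I rushed to add allele flips, my estimate would include damage from wrong calls that the cheaper chip doesn't introduce. Flips matter when training a small encoder on dense dog genotypes, where masking alone roughly quadruples held-out clade error. But these weights are frozen, and absent markers are exactly what I'm testing.

So I'll mask the markers that the chip lacks and leave the others untouched. I'll classify the same dogs with and without those gaps, and report the difference in accuracy.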